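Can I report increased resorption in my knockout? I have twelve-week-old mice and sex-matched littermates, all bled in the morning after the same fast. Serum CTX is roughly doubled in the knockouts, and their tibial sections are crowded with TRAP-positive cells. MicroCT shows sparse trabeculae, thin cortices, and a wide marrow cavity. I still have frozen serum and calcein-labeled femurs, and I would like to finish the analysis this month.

Yes, you can read your CTX in the ordinary way.

The marker becomes untrustworthy when plentiful osteoclasts occur together with abnormally dense bone. Such mice can have two to three times the normal CTX although their osteoclasts hardly resorb, probably because an enormous bone surface carries so many cells. Dividing by TRAcP 5b is no sure remedy, as the defect may also reduce TRAP secretion. Those lines need a direct resorption assay, with spleen precursors if bone has filled the marrow.

Your scans show sparse trabeculae and thin cortices. Unresorbed bone is not accumulating, and the serum, histology, and structure all agree. Finish the usual analysis as follows.

1. Confirm that the CTX duplicates agree and fall within the standard curve. Dilute and rerun any samples above it. Your matched fasting and collection times already address two major sources of variation.
2. Treat each mouse as one observation, and report the knockout/control CTX ratio with its confidence interval. Account for sex and litter in the comparison.
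3. With genotypes concealed, measure osteoclast number per bone perimeter and the fraction of surface that is eroded. Use the same anatomical region in every tibia.
4. Report trabecular bone volume fraction, trabecular number, and cortical thickness, keeping the scan settings and thresholds identical between groups.
5. Measure P1NP in the frozen serum and bone formation rate in the labeled femurs. These tell you whether formation has fallen too, or has risen without keeping pace.

If the CTX interval lies above one and the counts confirm your impression, write that the knockouts have low bone mass with increased resorption. That statement concerns the whole animal. Claiming that the gene acts within osteoclasts would take further experiments, but your present conclusion needs no cultures.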